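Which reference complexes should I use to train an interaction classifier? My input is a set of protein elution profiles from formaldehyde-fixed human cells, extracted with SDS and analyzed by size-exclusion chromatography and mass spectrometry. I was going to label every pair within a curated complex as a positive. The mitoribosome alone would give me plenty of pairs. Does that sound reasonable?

First confirm, compartment by compartment, that your references stayed together. Fixation that holds cytosolic complexes can leave the small mitoribosomal subunit and Complex I largely monomeric in SDS. Similarly sized monomers co-elute, so those labels would train your classifier to mistake matching size for binding.

Divide each peak's apparent mass by the protein's monomer mass. Drop void peaks and ratios of about two or less, then build positives from what remains. How widely matrix complexes fail is uncertain, so check them against a native separation and use that for any that dissociated.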